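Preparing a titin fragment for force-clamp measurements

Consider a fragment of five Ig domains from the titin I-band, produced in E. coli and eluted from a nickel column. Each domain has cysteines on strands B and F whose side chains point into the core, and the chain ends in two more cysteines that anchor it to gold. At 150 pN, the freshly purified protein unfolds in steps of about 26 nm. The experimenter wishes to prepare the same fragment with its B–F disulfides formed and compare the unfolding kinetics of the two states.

Include 1 mM CuCl₂ in an overnight incubation with 0.3% hydrogen peroxide. With this catalyst, most buried pairs can be oxidized by morning. Without it, most may still be reduced several days later, probably because the folded domain keeps peroxide away from them. The buffer must contain no reductant and no EDTA, which would sequester the metal. Domains differ in how readily they react, so compare portions held at 4 °C and at room temperature.

The anchoring cysteines must then be regenerated. Chill the sample on ice and add TCEP to 20 mM for 30–60 minutes. Accessible disulfides open during this brief exposure, whereas well-buried ones persist. Purify by size exclusion into 10 mM HEPES at pH 7.2, 150 mM NaCl and 1 mM EDTA.

A B–F bond shortens the step to about 10 nm. The share of such steps estimates conversion, provided that each pull also unfolds the reduced domains. Experience with the procedure is limited to a few constructs, and side-chain damage is possible, so assess each preparation's mass and aggregation.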